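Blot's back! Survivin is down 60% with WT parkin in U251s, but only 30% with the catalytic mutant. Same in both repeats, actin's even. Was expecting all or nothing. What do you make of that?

My best bet is that part of the drop is specific to parkin and the rest comes from overexpressing the protein. Partial effects like this are common. Survivin peaks in G2/M and turns over quickly, so a little stress or slower cycling could take off 30% without moving actin. Two blots can't pin down the gap between WT and mutant, and it needn't mean degradation, because parkin also represses transcription and catalytic mutations can impair that too.

Check the parkin levels first, because that reading depends on equal expression. If the mutant is at half the WT level, you could get these numbers with no role for catalysis at all. A three-point DNA titration would let you compare them at matched levels.

The other possibility is residual activity, depending on the mutation. C431S and C431A can't transfer ubiquitin to substrates, whereas some disease variants are only partly impaired. If yours is one of those, C431A removes the residual activity but, like C431S, may also weaken repression.

For the next run, I'd compare empty vector, an unrelated protein such as GFP, WT and mutant, keeping total DNA equal and harvesting subconfluent cells at 24 and 48 hours. Split each sample for a blot, survivin (BIRC5) qPCR and a propidium iodide profile. If GFP also costs you 30%, the mutant effect is probably expression burden. If the mRNA falls or G1 cells accumulate, suspect transcription or the cell cycle. Load 100%, 50% and 25% of your control lysate too, since actin saturates easily and can look even when it isn't.

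If the mRNA falls, move WT parkin away from DNA with an N-terminal nuclear export signal. The separation may not hold in U251s, so confirm nuclear depletion and loss of mRNA repression, and titrate WT to match, since the fusion can express poorly.

If protein falls while mRNA holds, with WT or the fusion, try a cycloheximide chase (50 µg/ml, sampled at 0, 30, 60, 120 and 240 minutes) and a rescue with 10 µM MG132 for four hours. Faster decay only with active parkin, plus rescue, would support ligase-dependent degradation and make a denaturing ubiquitination pulldown worth doing.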